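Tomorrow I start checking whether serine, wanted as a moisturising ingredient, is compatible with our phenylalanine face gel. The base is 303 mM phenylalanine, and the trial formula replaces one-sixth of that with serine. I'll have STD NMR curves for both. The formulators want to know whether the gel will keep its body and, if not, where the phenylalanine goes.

Most people would first read falling phenylalanine STD as gelator loss. Serine does soften this gel, but the signal also falls with additives that stiffen it, so I need better evidence. I'll make serine-free gel at 253 mM and compare initial STD slopes and dissolved phenylalanine, using a coaxial standard. Slopes within about 10% mean dilution or noise, while a lower slope with more dissolved calls for a softening test. I'll check serine incorporation by wet-gel cross-polarisation magic angle spinning NMR, then pass or fail the formula on rheology.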